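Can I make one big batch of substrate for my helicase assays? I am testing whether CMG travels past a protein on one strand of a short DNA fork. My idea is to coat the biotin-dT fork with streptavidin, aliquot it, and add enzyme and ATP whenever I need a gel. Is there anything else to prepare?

Best answer: Aliquot the DNA uncoated. Precoating may sacrifice half your unwinding, apparently because CMG loads less well, and you would read that as blockage. Let CMG bind in ATPγS, then coat, then trigger with ATP plus spare biotin. The effect depends on geometry, so try each order alongside uncoated DNA.

Buy traptavidin or PEG4-linked biotin as well. With regular biotin-dT, streptavidin sticks to single strands but sheds from duplexes, mimicking displacement. Confirm that your annealed fork stays coated through a helicase-free biotin chase under reaction conditions.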